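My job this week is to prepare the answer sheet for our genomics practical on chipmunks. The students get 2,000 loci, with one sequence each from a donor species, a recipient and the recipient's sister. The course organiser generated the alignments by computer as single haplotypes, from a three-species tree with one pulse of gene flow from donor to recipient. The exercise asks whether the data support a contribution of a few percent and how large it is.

A weak signal and one sequence per species would make me cautious with field data. There, a decisive bpp verdict can change when species are added or gene flow elsewhere is modelled, and I would need to vary both. These alignments, though, were generated from exactly three species and one event. No lineage has been dropped, no other exchange exists, and the haplotypes cannot be chimeric consensus sequences. The ordinary three-species analysis is the right one.

1. I will prepare the alignments and the file mapping sequences to species, treating each sequence as haploid.
2. I will fix the known tree and specify the donor-to-recipient event, using the substitution model that generated the data. Setting `thetamodel = linked-msci` keeps population size constant across the event.
3. I will put a uniform prior on the introgression probability φ and choose priors of a suitable scale for population sizes and root age.
4. I will time a short pilot, then run two independent chains. After discarding burn-in, I will check that the traces mix and that the chains agree.
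5. I will record the posterior mean of φ and its 95% interval.
6. I will calculate the Bayes factor B ≈ Prior(φ<ε)/Posterior(φ<ε) at ε=0.01. Under my prior, that is 0.01 divided by the fraction of samples below 0.01. Then I will check ε=0.001. If no samples fall below the cutoff, I will say that B is too large to estimate precisely from this chain.
7. I will read B>100 as support, B≤0.01 as rejection, and anything between as inconclusive.

Single sequences may leave the interval wide, and an inconclusive answer would just mean that these data hold too little information. The answer sheet will give the estimate, interval and Bayes factor from this one model, alongside the organiser's true value.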